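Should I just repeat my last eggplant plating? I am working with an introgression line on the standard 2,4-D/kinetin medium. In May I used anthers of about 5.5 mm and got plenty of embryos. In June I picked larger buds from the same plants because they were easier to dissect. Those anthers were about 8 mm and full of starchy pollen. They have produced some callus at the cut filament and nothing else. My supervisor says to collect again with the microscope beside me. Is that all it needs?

**Best answer:** Yes, restage the buds and keep your recipe.

The induction medium becomes the suspect when a genotype makes only callus even though its anthers are rich in vacuolate microspores. In that case, repeating the plating is unlikely to help, and you would test auxin-free half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside before giving up on the line.

Your May plates show that this line makes embryos well on the standard medium. The June anthers held starchy pollen, which is past the responsive stage. The callus on the cut filament is somatic tissue, so leave it out of your scores.

Measure anthers from a range of buds, examine their contents, and find the length richest in vacuolate microspores. It will probably be close to your May size. Plate those under the same conditions as before. To size the batch, divide the number of embryos you want by May's yield of normal embryos per plated anther. Check the regenerants as usual by flow cytometry and with markers heterozygous in the donor.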